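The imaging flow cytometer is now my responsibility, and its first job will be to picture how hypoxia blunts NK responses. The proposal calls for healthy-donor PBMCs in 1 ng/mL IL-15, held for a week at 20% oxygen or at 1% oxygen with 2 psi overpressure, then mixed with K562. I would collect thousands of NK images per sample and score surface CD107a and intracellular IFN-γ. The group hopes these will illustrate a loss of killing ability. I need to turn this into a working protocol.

The culture length matters more than my image masks. These PBMC cultures show suppressed NK CD107a and IFN-γ on day 3. Four days later, CD107a is the same in both arms and the hypoxic cells lead on IFN-γ. Photographing the cells will not bring back the earlier difference, so I am shortening the culture to three days.

I will challenge unseparated PBMCs with K562 for five hours, keeping each arm at its own oxygen level, and prepare matching samples without targets. After applying identical masks and thresholds, I will subtract the unstimulated positive fractions. Each donor gets both corrected responses and a hypoxia/normoxia ratio in the report.

Even a sharp image of CD107a tells me only that a cell degranulated. Enriched NK cells kept hypoxic for seven days do that normally and still kill poorly. For the killing claim, I will grow enriched NK cells in parallel and follow target death by time-lapse microscopy, at 2:1 and 20% oxygen for up to 48 hours. Both assays go into the calendar for day 3.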